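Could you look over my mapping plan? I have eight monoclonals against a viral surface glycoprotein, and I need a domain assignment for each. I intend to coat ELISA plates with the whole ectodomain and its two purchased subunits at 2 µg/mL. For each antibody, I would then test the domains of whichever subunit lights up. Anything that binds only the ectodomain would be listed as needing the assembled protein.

Put the individual domains in the first round for all eight antibodies. Your plan would never reveal one that binds a domain while missing the subunit around it. That happens with SARS-CoV-2 spike, where an antibody can recognize the trimer and the N-terminal domain but fail on S1. The evidence covers just one commercial pair of fragments, so the side-by-side test is how you learn whether it affects yours.

Replace the fixed 2 µg/mL with matched molarities, and run both direct coating and tag capture. Add a control antibody known to bind each domain and its subunit, remembering that its signal proves presence without proving that your epitope is exposed. If capture brings a subunit's signal back, adopt capture.

Then take each positive domain back to the whole ectodomain. Make knockouts there, check folding with a conformation-sensitive antibody, and test competition with mapped antibodies. Assign the domain when knockouts and competition agree, and do not list any antibody as needing assembled protein on the strength of blank subunits.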